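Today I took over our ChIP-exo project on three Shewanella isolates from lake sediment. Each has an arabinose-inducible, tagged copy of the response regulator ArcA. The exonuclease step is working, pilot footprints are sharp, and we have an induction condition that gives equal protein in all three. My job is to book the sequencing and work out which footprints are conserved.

Sharper footprints won't correct for phosphorylation, which can vary about fivefold at equal abundance and conceal sites in more or less phosphorylated isolates alike. I'll sequence every isolate at a low working dose and one fourfold higher, measuring shifted/total ArcA on Phos-tag gels from cold, unboiled extracts. Footprints passing the same cutoffs in every isolate at either dose count as conserved. Totals won't reveal activity, so I'll compare each site's enrichment alongside phosphorylation, treating promoters and non-promoters separately. Findings elsewhere are mixed, so I'll test ArcA's behavior in a kinase mutant.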